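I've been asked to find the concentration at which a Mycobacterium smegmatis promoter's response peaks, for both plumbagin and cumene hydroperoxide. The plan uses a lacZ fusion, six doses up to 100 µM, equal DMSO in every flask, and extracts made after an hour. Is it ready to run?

Solvent effects come to mind first, but DMSO is constant throughout.

What does climb with dose is the reporter's own exposure. If a treatment affects signal production, the curve blends two responses. I remember that anti-androgens can brighten a viability dye without adding any cancer cells, apparently because each cell converts more dye.

My error would run downward. Oxidants can cut β-galactosidase activity, probably by harming the enzyme or its synthesis, so I could place each peak too low, by a different margin for each agent. Colony counts and a promoterless vector wouldn't warn me.

It isn't ready. I'll compare the curves by quantitative RT-PCR, using three independent cultures and checking that 16S rRNA holds steady. I'll also give every dose an hour with untreated LacZ extract, and with cells carrying an operator-deleted fusion. I'll keep enzyme readings only where the extract loses nothing beyond replicate scatter and that fusion's activity doesn't sag relative to its mRNA.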